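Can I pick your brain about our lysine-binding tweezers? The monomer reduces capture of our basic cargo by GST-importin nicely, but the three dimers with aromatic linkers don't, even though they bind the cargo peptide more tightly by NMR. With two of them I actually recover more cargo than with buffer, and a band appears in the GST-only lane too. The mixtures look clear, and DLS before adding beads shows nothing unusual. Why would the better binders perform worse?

Most likely the dimers are gluing cargo to the beads. Aromatic-linked tweezer dimers can stick to glutathione Sepharose, which could tether cargo and deplete free compound, so good inhibitors look inactive. The GST-only band shows capture that doesn't need importin, so don't drop any dimer on this result.

Alternatively, a dimer could hold the cargo with one tweezer and a lysine on GST or importin with the other. Precipitation is less likely given your DLS, provided that sample contained cargo at assay concentrations.

I'd separate these by running cargo with buffer, monomer or each dimer as follows:

1. Use bare glutathione beads. Compound-dependent capture, or colour that won't wash out, suggests resin binding. You can try 0.05 percent Tween-20, at least 150 mM salt or a different matrix, but only trust pull-downs that pass this control. Be cautious about blocking with BSA, as its lysines will soak up tweezer.
2. Run GST beads alongside. Capture only with GST indicates protein bridging, which calls for less bait or a solution assay.
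3. Include a tube without beads, incubated and spun identically. Cargo recovered here means precipitation or sticking to plastic, so lower the concentrations and use low-binding tubes.

Titrate the dimers widely too. Bridging often rises and then falls as excess dimer saturates each partner separately. Moving the beads to a fresh tube at the last wash removes carryover from the walls.

For ranking, switch to anisotropy. Preincubate about 50 nM labelled cargo peptide with each compound at one soluble concentration, say 20 µM, then titrate in untagged importin, keeping peptide and compound constant. Add compound first because tweezers may fail to displace a tight preformed complex, and standardise timing and check for drift. Fit a quadratic binding curve and rank by the fold increase in apparent KD over solvent alone. Curves that don't saturate give uncertain values, so treat compounds you can't resolve as tied.

Use unlabelled peptide as the positive control, include dimer plus tracer without importin, and watch total intensity, since tweezers can quench the dye. If the dimers still increase binding, they are probably bridging to importin itself, and I'd try shorter linkers matched to the cargo's lysine spacing so that both tweezers prefer the same molecule.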